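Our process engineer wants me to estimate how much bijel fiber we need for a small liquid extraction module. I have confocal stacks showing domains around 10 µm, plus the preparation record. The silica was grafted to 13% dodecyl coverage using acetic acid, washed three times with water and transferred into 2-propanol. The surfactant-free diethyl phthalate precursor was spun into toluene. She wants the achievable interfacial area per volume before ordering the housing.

A quick calculation from these stacks could understate the achievable area about tenfold. Area per volume scales inversely with domain size, and these domains are probably needlessly large. Three washes leave the silica near pH 3, and that weak ionization persists in alcohol. More ionized particles give finer networks here, although adsorption barriers suggest otherwise and contact angles barely move. The mechanism is unsettled, so I need new fibers before quoting a number.

I will take washed particles in water and add 0.1 M NaOH to a measured pH of 8, staying well below 10, above which silica dissolves. Only then will I exchange twice into 2-propanol, finish at 30–40 wt%, and recast with 16 wt% particles. I will also try pH 7 and 17% coverage in a small grid, since the settings interact.

I will calculate area across the entire cross-section, including any coarse core or water cavities. The housing order should wait for that figure and a flow test, because finer channels also resist flow more.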